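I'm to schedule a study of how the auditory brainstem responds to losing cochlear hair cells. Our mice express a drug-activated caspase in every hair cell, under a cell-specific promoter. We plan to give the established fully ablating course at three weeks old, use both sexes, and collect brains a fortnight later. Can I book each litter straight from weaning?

A brief, promoter-dependent treatment in a growing animal makes me wonder about coverage. In cultures given several plasmids, many cells showing one marker fail to express the full set, so a good signal can overstate how many cells are equipped.

For age to defeat this ablation, though, new target cells would have to mature after dosing. That probably explains why zebrafish acinar ablation at 5–7 days post fertilization, during rapid proliferation, leaves a regrowing remnant, while treatment at 7–9 days is virtually complete.

Mouse cochlear hair cells finish dividing before birth, and by weaning the cochlea no longer replaces them. The pups are growing, but this population is closed, so there is no drop in proliferation left to wait for. I'll dose each litter at three weeks, alongside vehicle-treated littermates, and book collection at five.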